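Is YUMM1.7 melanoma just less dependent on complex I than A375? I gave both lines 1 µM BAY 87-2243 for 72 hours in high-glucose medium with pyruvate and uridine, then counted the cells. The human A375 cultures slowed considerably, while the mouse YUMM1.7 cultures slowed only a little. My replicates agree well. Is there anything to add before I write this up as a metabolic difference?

You first need to show that complex I was off in both lines. Mouse cells can need tens of micromolar BAY 87-2243, and a small growth effect is compatible with substantial remaining activity.

Titrate both lines in a respirometer, taking YUMM1.7 to 20 µM or beyond as solubility allows. After the baseline, add drug, oligomycin, pretitrated FCCP, and rotenone plus antimycin A. Using that last reading as background, calculate:

Residual capacity = (treated FCCP rate − treated background) / (vehicle FCCP rate − vehicle background).

Use the lowest concentration giving about zero. Basal respiration can disappear well before this point.

Repeat your growth assay at those doses alongside matched NDUFS3 knockouts, keeping the pyruvate and uridine. For each genotype, percent inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Knockouts lack the target, so inhibition there indicates off-target action, whatever the concentration.

EVP 4593 makes a useful cross-check, titrated around 100–200 nM, since its potency seems to shift much less. These ranges rest on few lines, so trust your own curves.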